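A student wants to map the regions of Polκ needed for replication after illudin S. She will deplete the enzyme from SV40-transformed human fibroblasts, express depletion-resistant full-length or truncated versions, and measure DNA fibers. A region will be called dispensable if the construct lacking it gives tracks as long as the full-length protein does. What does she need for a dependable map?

Fiber data come from two pulses: CldU records synthesis before the drug, and IdU records only the later window that the experimenter chooses.

**1. Why could immediate IdU make a dead construct seem functional?**
The defect may hardly be visible yet. In at least one line of these fibroblasts, tolerance-defective PCNA-K164R cells show slight shortening just after illudin S, but significant shortening 3 h after washout, unlike wild type. The later label also exposes Polκ depletion. Without a clear defect, rescue cannot be distinguished from failure to rescue.

**2. How should she label?**
She should give 25 µM CldU for 30 min, 50 ng/ml illudin S for 1 h, drug-free medium for 3 h, and 250 µM IdU for 30 min. Every construct needs a vehicle partner, and undepleted cells provide the baseline. The two colors need not adjoin, given the 4 h gap.

**3. When can she call a region dispensable?**
She should make that call only when, with the delayed label, empty-vector depleted cells show shortening and both the full-length protein and the truncation prevent it.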